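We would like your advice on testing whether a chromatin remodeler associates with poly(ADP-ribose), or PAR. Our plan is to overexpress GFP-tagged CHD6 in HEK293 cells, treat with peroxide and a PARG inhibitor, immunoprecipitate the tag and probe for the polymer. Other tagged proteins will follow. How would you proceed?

Reverse the pull-down for CHD6. Overexpressing it greatly reduces peroxide-induced PAR in these cells, even with your inhibitor, so a blank lane would say nothing about binding. Incubate extract containing PARG inhibitor with biotin-PAR on streptavidin beads, wash, and blot for GFP. Use biotin-only beads, GFP alone and the known binder CHD4 as controls. This tests association with supplied PAR.

For each later protein, first compare total PAR after peroxide with that in tag-only cells. Try immunoprecipitation if induction is similar, and choose the beads if it is much lower.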